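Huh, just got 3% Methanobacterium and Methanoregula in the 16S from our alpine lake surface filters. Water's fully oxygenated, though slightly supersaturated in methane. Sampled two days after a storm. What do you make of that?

Most likely the storm washed or stirred them in. Both genera are strict anaerobes common in sediments and waterlogged soils, and their DNA can easily outlast two days in oxygenated water. Slight methane supersaturation is normal in lakes, so it's weak evidence that they're active.

- Runoff or resuspended sediment should bring companions such as Geobacter, Anaerolineaceae or soil Acidobacteriota. Look for those in your reads today, then compare the methanogen ASVs with inflow, shoreline peat and sediment samples.
- Carryover in the lab is worth checking if sediment or digester samples shared the batch. Inspect the blanks and neighbouring wells, and extract a spare filter if they match.
- Methanogens could be active inside particles or zooplankton guts, though 3% would be a lot for that. Methane made in oxic water often comes from methylphosphonate breakdown or phytoplankton instead.

I'd resample after two or three calm weeks, at the inflow, nearshore and mid-lake, measuring turbidity and methane and filtering sequentially through 3 and 0.22 µm. A storm signal should fade along with the turbidity. Preserve an extra filter for RNA on the spot, so that if they persist you can test for mcrA transcripts. A positive result would justify oxic bottle incubations against killed controls to see whether the water actually produces methane.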